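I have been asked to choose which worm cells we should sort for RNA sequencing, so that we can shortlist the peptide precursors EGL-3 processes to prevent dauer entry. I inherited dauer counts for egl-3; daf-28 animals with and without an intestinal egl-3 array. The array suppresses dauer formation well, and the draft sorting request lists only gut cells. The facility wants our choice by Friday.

Sorting only gut could lose the very precursors I want. A transgenic convertase can sometimes rescue from tissue that doesn't detectably make its substrates, possibly by secretion, so these peptides could be neuronal. I can't assume that either. The dauer evidence is thin, labs get unexplained differences, and some phenotypes rescue fully from certain neurons while intestine fails.

I'll first compare neuronal, intestinal and muscle lines with their array-free siblings, then delete endogenous egl-3 separately in neurons and gut to learn where it's needed. Meanwhile, both cell types go on the request.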